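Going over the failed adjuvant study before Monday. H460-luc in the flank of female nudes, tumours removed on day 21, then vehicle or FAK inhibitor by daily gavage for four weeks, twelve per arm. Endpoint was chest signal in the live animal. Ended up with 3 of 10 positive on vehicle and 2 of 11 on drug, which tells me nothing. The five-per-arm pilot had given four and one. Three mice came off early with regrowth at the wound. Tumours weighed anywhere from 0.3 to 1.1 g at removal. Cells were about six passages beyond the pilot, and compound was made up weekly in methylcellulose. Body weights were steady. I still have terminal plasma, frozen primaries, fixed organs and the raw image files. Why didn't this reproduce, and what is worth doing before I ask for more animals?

Most likely the pilot overstated a noisy model. Four of five versus one of five gives a two-sided Fisher's p of about 0.2, and both vehicle results fit a true incidence near 45%. With only three control events, the repeat couldn't show whether the drug works.

The nearly fourfold range in primary weight probably added variation in seeding. Live chest imaging also misses small deposits and can pick up light from wound regrowth. Underdosing comes next, since steady weights don't establish exposure and suspensions can settle or degrade. Six extra passages is my last suspect.

Start with the fixed lungs. Cut levels about 200 µm apart, stain for a human marker such as Ku80, and score burden blind. Plentiful deposits in imaging-negative controls would mean the endpoint failed and the study may be salvageable. Mostly clean lungs would mean the model failed.

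Before Monday, reanalyse the images as total flux in identical chest regions, checking exposure settings and time after luciferin. Plot that against primary weight, and account for the three early removals by arm.

Send plasma for LC-MS if you know the time since the last dose, and assay fresh and week-old formulation. The primaries predate treatment, so they can't show target inhibition, but they can confirm phospho-FAK Y397 and retained luciferase activity. Phospho-FAK staining in lung deposits is worth trying, though sensitive to fixation.

I'd then request only a vehicle pilot of eight to ten NSGs, which generally support metastasis better, using early-passage cells, resection at a set volume such as 400 to 500 mm³, and ex vivo imaging plus histology. For the efficacy study, randomise at surgery by tumour weight and make burden the endpoint. Detecting a fall in incidence from 30% to 15% takes roughly 120 per arm at 80% power, against about 25 for 80% to 40%. If spread remains rare, change the model before testing the drug again.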